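An output near its ceiling says little about what drives it. Consider attaching a chemical to a cysteine inside an ion channel. At millimolar concentrations, a tenfold drop in active reagent may only halve the rate, probably because the reaction must wait for the channel to expose the site. Judging by speed, you would think most of the reagent remained.

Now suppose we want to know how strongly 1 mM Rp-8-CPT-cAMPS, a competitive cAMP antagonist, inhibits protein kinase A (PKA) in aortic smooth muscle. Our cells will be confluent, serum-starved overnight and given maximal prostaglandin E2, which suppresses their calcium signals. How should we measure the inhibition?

We too are supplying a generous input, so much could vanish before the output moves. Read PKA activity for reagent, and calcium suppression for rate. Suppression probably needs just one small, saturated pool of kinase, so it would make the antagonist look useless.

But we have another readout, with a different reserve. Blot for PKA substrates, matching prostaglandin with a dose of the analog 8-Br-cAMP that gives similar bands. Expect the antagonist to abolish the analog's phosphorylation and partly reduce prostaglandin's, even with maximal suppression intact. Then measure calcium across full prostaglandin curves, looking for a roughly threefold shift toward higher doses.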